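A tag on an antibiotic resistance protein is meant to reveal how much of it a bacterium makes. It can also reduce protection against certain drugs, possibly because the tagged end touches the ribosome. If a mutant made in that strain is compared with the untagged parent, the mutation gets blamed for the tag's cost.

A similar misreading threatens light-driven ion pumps tested in frog egg cells. A tag joined directly to the pump's end can abolish its current, possibly by obstructing it or hindering surface delivery. In both cases, damage from a detection aid passes for biology.

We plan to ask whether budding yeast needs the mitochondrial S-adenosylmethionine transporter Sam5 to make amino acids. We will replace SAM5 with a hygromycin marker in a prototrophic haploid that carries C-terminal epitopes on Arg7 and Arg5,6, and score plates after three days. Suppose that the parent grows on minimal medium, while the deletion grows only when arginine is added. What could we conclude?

The mutation is being judged in a pathway already modified at two places. Attachments can weaken interactions without visible effect until another change exposes them. Here the epitopes correspond to the pump's tag, and absent growth to its absent current. As with the resistance protein, the mutation could take all the blame. A tagged parent is an insufficient control here, however, because the tags' cost itself changes with genotype. Rescue locates the defect in arginine synthesis, but does not show that the native pathway needs Sam5.

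Tagging Arg7 and Arg5,6 together can make a SAM5 deletion auxotrophic. In otherwise wild-type cells, the hazardous pair is Arg2 with Arg5,6, whose individually harmless C-terminal tags can fail together although cleavage should leave Arg2's partner untagged. Deleting SAM5 relieves that failure. Disturbed assembly is the probable explanation, but known binding partners cannot identify a safe pair.

Compare untagged, each single-tagged and double-tagged strains, with and without SAM5. Spot washed tenfold dilutions from OD 0.5 on rich medium and on minimal medium with and without 1 mM arginine, using independent isolates. Attribute the requirement to the deletion alone only if the untagged mutant shares it.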